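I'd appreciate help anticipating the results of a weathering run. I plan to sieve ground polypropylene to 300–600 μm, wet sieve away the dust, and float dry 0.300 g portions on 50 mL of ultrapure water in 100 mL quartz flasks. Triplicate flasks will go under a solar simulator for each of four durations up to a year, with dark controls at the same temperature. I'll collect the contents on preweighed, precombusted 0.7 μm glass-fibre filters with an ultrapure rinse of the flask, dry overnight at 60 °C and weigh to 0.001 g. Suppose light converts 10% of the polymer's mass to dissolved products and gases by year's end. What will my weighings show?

Picture one of your grains. At about 450 μm across it weighs roughly 0.04 mg, and it floats among some 7,000 others. In the dark it absorbs almost no water and barely changes. Under the lamp its surface oxidises, cracks and releases small molecules, which across the flask remove 30 mg by year's end.

At collection, the grain might cling to the quartz or ride up the funnel wall. It takes roughly 25 stranded grains to lose 1 mg, and about 700 to imitate your signal. They are visible, so rinsing and inspection should hold losses to a milligram or two, which the dark controls will approximately reveal. A weathered grain may crumble, but nearly all its fragment mass should still be caught by a 0.7 μm filter. In the oven it is about 100 °C below its melting point, so it loses surface water and traces of volatile products while remaining essentially the solid you collected. Balance rounding adds only about 1 mg of uncertainty.

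The grain also gains something, because oxidation binds oxygen into the remaining polymer. Cancelling your loss would require added oxygen amounting to about a tenth of the recovered solid, which is very heavy oxidation throughout. With oxidation concentrated near surfaces and the most oxidised pieces dissolving away, a rough estimate of one to a few percent is more reasonable. That would give back several milligrams, trimming the measured loss without hiding it.

Your weighings should therefore show a clear loss. After subtracting the filter, expect about 0.270 g from the year-long illuminated flasks, or several milligrams more with retained oxygen, against about 0.298–0.300 g in the dark. Scatter should be a few milligrams at most. Shorter exposures should fall in between, although the earliest may be indistinguishable from the controls. Report the difference from the dark flasks as net mass loss.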